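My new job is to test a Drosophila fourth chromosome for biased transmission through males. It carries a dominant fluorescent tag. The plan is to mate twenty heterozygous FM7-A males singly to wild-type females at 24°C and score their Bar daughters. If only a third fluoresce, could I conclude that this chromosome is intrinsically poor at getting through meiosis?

My expectation of one half rests on a workhorse stock being a fair reference. Such stocks have quirks that end up attributed to the test subject. A standard group B Streptococcus strain, for instance, lacks a methylation system, making its ordinary relatives' expression of one gene look high. I could be condemning an ordinary chromosome because its partner is abnormal.

And it is abnormal. FM7-A is an X;4 translocation, so each father's untagged fourth must carry the essential X tip and rDNA. Fluorescent daughters normally lack that piece and may survive poorly. It might also segregate away from the Y, making them rarer still.

So I couldn't conclude that. I'll use fathers with a normal X and an untagged fourth from an unrelated stock, since outcrossing alone can leave the piece behind, and count sons and daughters separately.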